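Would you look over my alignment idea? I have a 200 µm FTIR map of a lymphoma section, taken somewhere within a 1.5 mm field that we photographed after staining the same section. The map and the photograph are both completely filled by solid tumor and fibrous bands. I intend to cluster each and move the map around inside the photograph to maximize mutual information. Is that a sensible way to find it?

Yes, go ahead. Mutual information can mislead when candidate windows contain glass or holes, because it counts tissue paired with background as agreement. Those searches need a penalty on such pairings. Your two images contain only tissue, so that penalty would be zero everywhere and could not change the result.

Bring the images to one pixel size, cluster each, and calculate plain mutual information for every placement that fits within the photograph. Take the highest score, and confirm in an overlay that the fibrous bands line up.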